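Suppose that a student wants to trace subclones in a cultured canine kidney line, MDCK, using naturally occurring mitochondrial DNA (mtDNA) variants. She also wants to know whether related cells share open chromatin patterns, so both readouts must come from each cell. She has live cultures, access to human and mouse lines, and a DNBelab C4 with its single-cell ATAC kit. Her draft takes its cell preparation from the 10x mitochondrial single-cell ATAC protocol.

**Question 1. Which choice in her draft most needs attention?**

The fixative matters most. The 10x preparation uses formaldehyde, which can recover mtDNA poorly on C4. In some human and mouse lines it leaves only a tenth to a fifth of fragments mitochondrial, whereas cold absolute methanol gives around two thirds and better transcription start site (TSS) enrichment. With sparse coverage, she could miss the variants that identify a cell's subclone.

**Question 2. How would she carry out the alternative?**

Every spin lasts 5 minutes at 4°C. She fixes the cells on ice for 10 minutes in 1 mL of precooled absolute methanol, pellets them at 300 × g, resuspends them gently in 1 mL of cold PBS and pellets again.

Next she permeabilizes them on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. She adds 1 mL of wash buffer, made the same way but at pH 7.4 and without NP-40, then spins and washes twice, all at 400 × g.

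She takes the cells up in PBS with 1% BSA, counts with DAPI and proceeds with the DNBelab C Series Single-Cell ATAC Library Prep Set. Before alignment, she masks nuclear copies of mtDNA in the dog reference.

**Question 3. How should she decide before scaling up?**

The gain isn't established for dog cells, so a small pilot is worthwhile. She should divide a human–mouse mixture, and some MDCK cells, between the fixatives, with identical lysis and equally shallow sequencing. She adopts methanol if unique mtDNA fragments per cell increase, nuclear fragments and TSS enrichment stay adequate, and wrong-species mtDNA in the mixture stays within about 1%. Worse contamination or nuclear signal calls for adjusting lysis and washes. Low yield with both calls for reviewing mtDNA copy number and permeabilization. If she cannot fit in a pilot, she should use methanol.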